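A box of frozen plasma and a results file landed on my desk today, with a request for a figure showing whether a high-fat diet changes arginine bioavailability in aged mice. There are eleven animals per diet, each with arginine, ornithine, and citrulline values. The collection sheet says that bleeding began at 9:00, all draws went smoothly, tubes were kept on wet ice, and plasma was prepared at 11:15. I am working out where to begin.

Those times worry me. The earliest tubes spent over two hours as whole blood, and even on ice that can sink arginine below 20 µM while lifting ornithine above 150 µM, presumably through arginase. Smooth draws are no assurance. I am looking for a dietary drop of perhaps a fifth, and storage could take away most of the arginine.

I will go mouse by mouse, checking for scant arginine, abundant ornithine, and an unremarkable total. Then I will work out arginine/(ornithine + citrulline). I could believe about 0.8 on chow or 0.5 on fat, but anything under 0.1 suggests conversion. Passing that screen would not clear a tube, and uneven losses rule out rescaling.

I cannot label these as circulating concentrations yet. I will request another collection, with each EDTA tube centrifuged immediately, its plasma quick-frozen for −80°C storage, the timing logged, and protein removed promptly on thawing. Little is known about how often this happens, so I will also hold part of several draws from each diet for the original delay and compare them with their immediately spun counterparts.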